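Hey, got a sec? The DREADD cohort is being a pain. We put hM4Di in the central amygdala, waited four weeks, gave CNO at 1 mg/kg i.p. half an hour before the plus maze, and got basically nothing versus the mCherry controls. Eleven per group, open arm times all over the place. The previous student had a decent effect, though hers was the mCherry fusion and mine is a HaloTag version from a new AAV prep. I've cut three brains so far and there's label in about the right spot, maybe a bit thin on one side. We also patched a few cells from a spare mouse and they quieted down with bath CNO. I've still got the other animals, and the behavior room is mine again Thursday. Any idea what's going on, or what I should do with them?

My bet is too little bilateral hM4Di expression from the new prep, on top of a noisy assay. The patching shows that the HaloTag receptor can work, but not that you're silencing enough of the amygdala, or that 1 mg/kg matches your bath concentration. Eleven per group also only reliably detects large plus maze effects.

Keep the animals for Thursday, but don't repeat the maze, since prior exposure changes open arm behavior. Use a light-dark box or a novel open field, with fresh CNO at 3 mg/kg, if your protocol allows, 30 minutes beforehand in both groups. Handle them daily until then. Check the previous student's titer, serotype, promoter and lighting too, and whether she stressed her mice first, because inhibition may do little when baseline anxiety is low.

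Perfuse about 90 minutes after the final test and stain for the tag and c-Fos. Score each side blind, with inclusion criteria set beforehand, then plot coverage against both sets of behavior.

Thin or unilateral coverage means adjusting titer, volume or coordinates. Good coverage with an effect at 3 mg/kg suggests dose or assay was the problem. If coverage is good but c-Fos isn't reduced, compare your virus with her mCherry fusion in a few mice before committing another cohort. If c-Fos drops without a behavioral change, try a stress-primed test with larger groups.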